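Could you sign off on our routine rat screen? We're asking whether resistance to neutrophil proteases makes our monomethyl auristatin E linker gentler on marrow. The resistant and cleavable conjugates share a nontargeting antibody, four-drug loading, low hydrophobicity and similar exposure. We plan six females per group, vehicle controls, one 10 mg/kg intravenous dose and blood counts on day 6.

Not yet. You're scoring once, at a time chosen for a different, quicker effect, and anything that takes longer will register as zero. Bacteriologists have this trouble with sluggish hydrogen sulfide producers, which pass for non-producers on day three and turn positive by day five.

Your day 6 counts may likewise look identical, leading you to drop a safer linker. Though the evidence is limited, first-week toxicity seems to follow hydrophobicity, and susceptibility to proteases shows up as delayed, cumulative injury.

Keep your groups and dose, but inject on days 1, 8, 15 and 22. Make neutrophils and reticulocytes on days 22 and 29 your primary comparison, and grade sternal and femoral marrow on day 29.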